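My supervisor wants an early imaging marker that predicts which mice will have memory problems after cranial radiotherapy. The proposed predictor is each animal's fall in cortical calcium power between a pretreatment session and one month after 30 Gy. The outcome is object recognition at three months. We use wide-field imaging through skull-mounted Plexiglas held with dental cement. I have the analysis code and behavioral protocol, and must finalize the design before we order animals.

I recommend irradiating before window surgery and redefining the predictor as power relative to a concurrent unirradiated cohort. The proposed change score requires a window to sit through treatment, and X-rays can impair that assembly's optical quality. Haze and blur would be expected to reduce measured power, so my marker could partly be ranking damaged implants.

It might even appear to work. If radiation harms both windows and memory, the two will correlate across groups without the images revealing anything about neurons. Subtracting sham changes would leave that problem intact, as those implants never meet the beam.

Here is what I will propose.

1. We order age-matched mice and assign treatment or sham anesthesia at random, omitting pretreatment imaging.
2. We administer 3 Gy per weekday for ten fractions to mice without implants. Day 0 is the last fraction.
3. Both arms undergo surgery at approximately days 7–14, when skin and body weight are satisfactory. This is a convenient interval that still needs validation.
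4. Recovery is followed by one week of habituation to the head holder.
5. Both arms are imaged around days 28, 56 and 84, at equal animal and implant ages. We log raw fluorescence, reflectance and vessel sharpness under constant settings every time.
6. We correct for hemoglobin absorption and compare spectra and networks. Losses confined to certain frequencies above the noise floor support a biological reading, while uniform losses raise optical doubts.
7. My predictor becomes each mouse's day-28 log power at 0.5–4 Hz minus the sham mean. I then test its relationship to later memory within the irradiated arm.

Without baselines, natural differences between mice remain in the predictor, so I must size the cohort accordingly. I am accepting that cost on sparse evidence, since the artifact's magnitude and dose threshold are unknown. To recover the change score, we would first have to establish that treated and sham windows stay optically alike in living mice until the final session.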